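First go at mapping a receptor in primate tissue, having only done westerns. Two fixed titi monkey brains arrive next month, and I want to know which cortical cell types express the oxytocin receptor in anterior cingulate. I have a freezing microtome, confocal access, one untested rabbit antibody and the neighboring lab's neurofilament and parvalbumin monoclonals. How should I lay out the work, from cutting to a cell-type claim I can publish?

Build the claim on RNAscope, because oxytocin receptor antibodies are notoriously unreliable.

1. Ask now about fixation (ideally 24 hours in 4% paraformaldehyde), and order titi-compatible OXTR, SLC17A7 and GAD1 probes.
2. Sink blocks in RNase-free 30% sucrose. Cut 40 µm series into cryoprotectant, plus 15 to 20 µm sections stored on slides at −80 °C.
3. Define areas and layers with Nissl and neurofilament.
4. Run positive and negative control probes, then the three targets. Your monoclonals identify only subsets of neurons.
5. Titrate the rabbit antibody, trusting it only if it distinguishes transfected from untransfected cells and matches the RNA pattern. Then pair it with each monoclonal. Neurofilament (SMI-32) can also label large multipolar cells, probably interneurons, so call double-labeled cells pyramidal only if their shape and receptor overlap with SLC17A7 or CaMKIIα both support it.
6. Score several hundred cells per animal, using an empty channel to spot lipofuscin.

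Report which classes contain OXTR mRNA, showing each animal separately.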